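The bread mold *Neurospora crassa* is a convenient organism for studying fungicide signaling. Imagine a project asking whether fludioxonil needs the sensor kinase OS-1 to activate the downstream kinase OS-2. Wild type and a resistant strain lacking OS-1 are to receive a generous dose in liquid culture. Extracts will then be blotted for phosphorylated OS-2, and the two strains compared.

A quick reading of this blot could dismiss a sensor that matters. High fungicide doses trigger phosphorylation in *Neurospora* even without the sensor, so a band in the mutant cannot show that OS-1 is dispensable at lower doses. Likewise, 18-hour *Aspergillus fumigatus* mycelium lacking the corresponding sensor partly induces target genes after 15 minutes at 10 µg/mL, yet not at 0.1 or 1 µg/mL, where wild type does.

Those concentrations may not suit *Neurospora*, so find the range directly. Treat both strains with vehicle, the intended dose, and tenfold and hundredfold dilutions. Sample at several times to catch a late response, and measure a target transcript alongside phosphorylation. Compare each strain with its own vehicle and with untreated wild type, since baselines can differ. Assess growth resistance separately.

If wild type responds and the mutant never does, retain the original dose. If they match all the way down to inactivity, conclude that the response does not need OS-1. If the mutant responds only at the highest dose, decide dependence from weaker doses that still activate wild type.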